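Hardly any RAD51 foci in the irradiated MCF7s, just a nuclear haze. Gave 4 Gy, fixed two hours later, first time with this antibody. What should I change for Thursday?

My best bet is that you fixed too early and soluble RAD51 is masking the few foci present. Keep 4 Gy but fix at five to six hours, using cells at 50 to 70% confluence, since foci form in S and G2.

Pre-extract half the coverslips with 0.2% Triton in PBS for one to two minutes on ice, then fix in 4% formaldehyde for 15 minutes. Pipette gently, as extracted cells lift easily. Try the antibody at the suggested dilution and fourfold weaker, and include unirradiated controls.

Co-stain for γH2AX. If that is induced but RAD51 stays hazy throughout, suspect the antibody and borrow one proven for foci. If neither responds, check the irradiation and staining. Expect RAD51 foci in only a subset of nuclei even when it works.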